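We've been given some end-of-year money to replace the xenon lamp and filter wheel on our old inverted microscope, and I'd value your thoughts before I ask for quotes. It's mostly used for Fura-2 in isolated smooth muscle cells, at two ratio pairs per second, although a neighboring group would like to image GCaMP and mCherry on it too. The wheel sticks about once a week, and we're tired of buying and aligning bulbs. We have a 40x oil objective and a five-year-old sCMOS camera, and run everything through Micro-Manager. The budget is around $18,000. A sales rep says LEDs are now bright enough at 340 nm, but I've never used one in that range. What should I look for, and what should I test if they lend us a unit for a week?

I'd go with LEDs. Current 340 nm units are generally adequate for Fura-2 at two ratios per second, provided your optics transmit well there. Start with a quote for the CoolLED pE-340fura, which combines 340 and 380 nm with a white channel for GCaMP and mCherry, and compare offerings from Cairn and Sutter. Your budget is plausible, but have quotes include the adapter, filters, triggering hardware and the 340 nm LED's warranty and replacement cost, since it ages faster than visible LEDs.

Check your objective first, because many highly corrected lenses pass little 340 nm light. If it works well with xenon, that's encouraging. Any new light guide or collimator must also transmit UV.

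During the loan, I'd run these tests:

1. Compare both sources on your own loaded cells at identical camera settings, recording the xenon data before removing it. Look for comparable resting ratio noise at exposures of about 100 to 150 ms or less at 340 nm. Binning 2 × 2 helps, as does turning down 380 nm to balance the channels.

2. Apply your usual agonist, then ionomycin. The 340 nm signal should rise as 380 nm falls. You'll need a new calibration, because the excitation spectra differ.

3. Run your longest protocol, watching for bleaching, cell shortening and ratio drift. A cell-free Fura-2 salt solution helps reveal source drift and uneven illumination.

4. Acquire for an hour in your own Micro-Manager installation, checking for dropped frames or swapped channels. Gate the LEDs from the camera's all-rows-exposing output, if available, so the rolling shutter doesn't mix wavelengths.

5. Have the neighbors bring their dimmest sample. They'll need their own cubes, and fast two-color imaging requires separately switchable blue and yellow-green LEDs with a dual-band set, or an image splitter.

If 340 nm is too dim, borrow a high-transmission UV objective before giving up. The fallback is a fast-switching xenon source, which removes the wheel but leaves you buying bulbs.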